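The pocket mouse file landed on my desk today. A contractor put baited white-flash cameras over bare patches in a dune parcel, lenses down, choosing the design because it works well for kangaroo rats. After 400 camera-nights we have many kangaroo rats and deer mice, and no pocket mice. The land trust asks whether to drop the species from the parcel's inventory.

Success with relatives cannot tell me whether pocket mice approach these stations. With Julia Creek dunnarts, similar cameras can manage only a tenth of the nightly box-trap rate while readily recording their neighbours. Other teams' experience varies, so I should check this setup on dunes with known pocket mice.

There I will divide independent pocket mouse events by working camera-nights to get p, then report P = 1 − (1 − p)^400, our chance of detecting a comparable population. If P is low, the species stays listed pending a better survey method.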